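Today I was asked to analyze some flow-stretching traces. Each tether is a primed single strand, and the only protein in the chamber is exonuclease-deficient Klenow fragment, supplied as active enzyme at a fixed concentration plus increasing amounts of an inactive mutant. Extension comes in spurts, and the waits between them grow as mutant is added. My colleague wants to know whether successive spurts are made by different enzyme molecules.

A competition trace reflects everything the added protein binds to. At a complete fork, that can include the helicase, which a dead polymerase may stabilize while the resident enzyme stays put. I would then need matched active competitor and helicase-only controls before interpreting the lengths.

These tethers, though, carry only Klenow on a primed strand. There is no helicase to stabilize and no partner to retain a polymerase that lets go. The mutant's relevant target is the primer end, so I can read this as ordinary competition.

I'll estimate noise from inactive tethers, segment every trace with the same threshold and plot mean waiting time against the ratio of mutant to active enzyme. With active enzyme fixed, simple competition predicts a roughly linear rise, because more mutant molecules take a turn before an active one arrives. I'll bootstrap over tethers for uncertainties and note that one visible spurt may contain several unresolved binding events.

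My colleague's reading is right. The growing waits indicate that enzymes leave and others bind from solution.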